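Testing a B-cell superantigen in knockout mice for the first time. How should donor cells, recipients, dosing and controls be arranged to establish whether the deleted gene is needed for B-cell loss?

I'd use reciprocal transfers to separate B-cell and host requirements. Assuming protein A:

1. Mix congenically marked wild-type and knockout splenic B cells 1:1, label with CellTrace Violet, and inject about 10 million intravenously.
2. Use wild-type and knockout recipients, ideally sex-matched littermates, starting with five per genotype and treatment. Give all 1 mg of one batch of polyclonal human IgG intraperitoneally 24 hours before transfer, since protein A acts through IgG complexes and knockouts may differ in IgG amount or subclass.
3. Pilot roughly 0.1 to 1 mg of low-endotoxin protein A intraperitoneally in wild types. Give the lowest dose producing clear loss, a day after transfer.
4. Include vehicle and ideally a non-Fab-binding variant and groups without added IgG.
5. At 72 hours, when deletion is complete, count splenic target and non-target B cells. VH clan III transgenic donors help, since receptor occupancy confounds protein A staining.

Protection of knockout cells in both hosts indicates an intrinsic requirement, while protection of both donors in knockout recipients implicates the host. If added IgG abolishes protection, the gene isn't required under those conditions.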